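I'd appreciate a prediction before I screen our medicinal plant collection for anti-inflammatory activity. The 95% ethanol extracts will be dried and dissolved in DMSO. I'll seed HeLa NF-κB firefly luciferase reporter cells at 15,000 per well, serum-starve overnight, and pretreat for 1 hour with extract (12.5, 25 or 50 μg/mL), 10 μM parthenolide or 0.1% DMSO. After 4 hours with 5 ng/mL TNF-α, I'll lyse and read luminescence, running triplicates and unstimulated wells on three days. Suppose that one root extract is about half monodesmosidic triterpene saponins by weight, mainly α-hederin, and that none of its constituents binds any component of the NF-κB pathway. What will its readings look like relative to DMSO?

Comparing extract with DMSO assumes that both wells contain equally many working cells at lysis, so that only NF-κB activity differs. Matching the solvent and seeding density won't ensure that if the extract damages membranes, and monodesmosidic saponins such as α-hederin do this by complexing membrane cholesterol.

The question is whether your doses are high enough. At half the extract's weight, the saponins will be at about 6, 12.5 and 25 μg/mL, or roughly 8, 17 and 33 μM using α-hederin's mass of about 750. As a rough estimate, it permeabilises cultured cells at around 10 to 20 μM, and sometimes below that without serum. Assuming that you dose in the starvation medium, there will be little albumin or lipoprotein to soak it up, and five hours is ample time. Leaky cells lose ATP, stop making luciferase and release what they have already made. Direct inhibition or quenching of luciferase by other constituents is possible, but probably minor beside this.

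The error won't cancel against your controls. Parthenolide only shows that the reporter can be inhibited, and the injury will repeat on all three days. Dividing by extract-treated unstimulated wells won't rescue it either, because damaged cells can't respond to TNF-α, so fold induction collapses too.

I expect a steep, dose-dependent fall relative to DMSO, with a partial and less predictable drop at 12.5 μg/mL, a large drop at 25, and readings near background at 50, probably at or below the unstimulated wells. It will look as good as parthenolide or better, but it will be a false hit caused by membrane damage. Run LDH release or an ATP assay on a parallel plate under the same serum-free, five-hour conditions, ideally with a constitutive luciferase control, and count inhibition only at doses that leave those readings intact.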